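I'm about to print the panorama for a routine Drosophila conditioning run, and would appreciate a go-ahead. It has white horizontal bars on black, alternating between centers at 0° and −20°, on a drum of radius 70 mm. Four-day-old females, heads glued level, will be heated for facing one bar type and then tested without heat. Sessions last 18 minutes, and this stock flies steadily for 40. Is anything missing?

Fatigue would be the first concern for many, but your sessions are well within the stock's endurance.

Consider instead the region of the eye that the two cues occupy together. Sliding a pair of stimuli across the visual field can leave them just as easy to tell apart while greatly changing how well they're remembered.

Your pair averages −10°. On black, the eye-level and lower fields support memory poorly, though we don't know why. Expect convincing avoidance during training followed by a weak or absent preference, which could send you hunting for faults in the flies or the heat source.

Before printing, raise the whole design by 20°, so that it averages 10° above the eye's equator. That's the starting value for bars differing in height, whereas color does best nearer 20°. Your centers become 0° and +20°, which is eye level and 25.5 mm above it. Check head pitch under a scaled eyepiece, since a 10° upward tilt would bring the frontal average back to zero. Accept the layout once a pilot group prefers the safe bars with the heat off.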